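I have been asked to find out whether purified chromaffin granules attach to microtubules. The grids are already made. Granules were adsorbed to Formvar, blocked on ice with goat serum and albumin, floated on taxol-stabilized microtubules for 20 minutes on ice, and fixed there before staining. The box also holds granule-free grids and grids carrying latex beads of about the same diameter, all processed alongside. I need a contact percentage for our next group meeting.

My main job is to score the granules against the beads, since any particle can end up beside a microtubule by chance. I will define a contact before looking, pick fields at random, and divide the particles touching a microtubule by all particles counted, separately for each kind.

Do I need to remake anything first? I would worry if these grids had been blocked cold and then taken to 37°C to assemble tubulin. Formvar treated that way can hold microtubules on its own, perhaps because warming uncovers sites that the block missed. That would call for another 15 minutes in 10% goat serum with protease inhibitors at 37°C before the tubulin went on. But these microtubules were made beforehand, and the grids stayed on ice from blocking through fixation. The film never warmed during binding, so the ordinary block is appropriate.

I will count the existing grids, checking the granule-free ones for background as usual. If granules make contact clearly more often than beads do, I will report an association under these cold conditions.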